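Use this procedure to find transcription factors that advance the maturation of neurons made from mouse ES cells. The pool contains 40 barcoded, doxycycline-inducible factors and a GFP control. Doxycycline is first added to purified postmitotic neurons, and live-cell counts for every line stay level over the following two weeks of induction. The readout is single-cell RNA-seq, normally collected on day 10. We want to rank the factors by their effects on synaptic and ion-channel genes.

1. **Consider whether waiting will change the pool's composition.** In dividing ES cells in serum plus LIF, potent factors act within a day, and their cells then fall behind through slower division and death. Those screens need a harvest at about 24 hours. Here no cells divide and every line keeps its numbers under induction, so strong factors are neither outgrown nor lost.

2. **Harvest on day 10 as normal.** Maturation takes time, and moving the collection to the first day could miss the changes of interest without rescuing any hits.

3. **Compare each factor with GFP neurons from the same harvest.** Control neurons also mature in culture, so they must be matched for age. Leave out the screened factors' own genes, since their expression is imposed by the experiment.

4. **Rank factors on the synaptic and ion-channel gene sets.** Correct for multiple testing and confirm that the changes point toward a more mature state. Give the number of cells per factor so that readers can judge the precision of each estimate.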